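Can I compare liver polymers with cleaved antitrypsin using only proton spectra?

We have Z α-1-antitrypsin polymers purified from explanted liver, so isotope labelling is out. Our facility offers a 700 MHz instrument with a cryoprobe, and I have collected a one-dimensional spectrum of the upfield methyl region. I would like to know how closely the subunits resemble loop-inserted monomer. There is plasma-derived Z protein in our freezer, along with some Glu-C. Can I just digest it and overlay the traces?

The overlay can work, but buy bovine chymotrypsin for the digest. You need cleavage at P1–P1′ so that a complete strand enters sheet A. Glu-C is attractive because antitrypsin does not trap it, but its P5–P4 cut takes four residues off that strand. Methyls around the bottom of the sheet then shift by as much as 0.3 ppm or so. With only a handful of resolved signals, that could persuade you that liver polymers have a distinctive fold.

Start with monomer that matches your polymer in variant and, as far as possible, glycosylation. Your plasma protein is the right variant, but its glycans differ from those on protein retained in liver cells.

Test the reaction on a small aliquot, then scale up generously, because a large share will end up covalently bound to the protease. Use about one mole of chymotrypsin per 1.5 moles of antitrypsin, overnight at 37 °C, and quench with a cocktail containing serine protease inhibitors. Load onto an anion exchanger in 20 mM Tris, pH 8.0, and elute with a 0–1 M NaCl gradient. Let SDS-PAGE guide pooling so that you exclude complex and uncut protein. Mass spectrometry will tell you whether the intended bond was cut.

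Acquire polymer and reference in identical buffer at one temperature. Warming to 328 K sharpens polymer lines, though I would try precious tissue material on a small scale first. Look particularly at valines 145, 173, 311 and 321. If you can spare the protein, run a Glu-C sample too. A mismatch seen only with that sample comes from its shorter strand.

Word your conclusion cautiously. The evidence for liver polymers rests on few peaks, and agreement supports an inserted conformation without directly showing how the subunits join.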